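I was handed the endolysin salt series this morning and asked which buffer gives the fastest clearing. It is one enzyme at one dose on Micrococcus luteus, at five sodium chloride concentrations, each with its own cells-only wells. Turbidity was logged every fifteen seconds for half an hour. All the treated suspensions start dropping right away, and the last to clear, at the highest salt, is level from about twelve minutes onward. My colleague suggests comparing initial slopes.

Could any buffer be hiding late lysis? Unfavorable conditions can postpone clearing until after a short run has ended, and if I had flat or unfinished traces I would record for three hours or more. But even the highest salt starts immediately and is done in twelve minutes, so nothing was cut off.

Slopes will do, then. I'll correct each trace using its own cells-only wells, fit a line through the steepest early portion, and rank the buffers by OD lost per minute. I have no reason to repeat the plate.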